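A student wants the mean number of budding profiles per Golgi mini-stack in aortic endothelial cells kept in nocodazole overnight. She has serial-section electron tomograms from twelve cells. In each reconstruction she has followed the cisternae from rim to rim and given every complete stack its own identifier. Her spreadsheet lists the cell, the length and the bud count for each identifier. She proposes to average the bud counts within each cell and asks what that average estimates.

The answer follows from how a row enters the spreadsheet.

1. Suppose a cell contributes N rows. Row i covers nᵢ stacks and holds an amount bᵢ. The amount per stack is q = Σ bᵢ / Σ nᵢ.

2. The ordinary row average is m = Σ bᵢ / N. Dividing one expression by the other gives m/q = Σ nᵢ / N, which is the mean number of stacks in a row.

3. If a fraction f of rows cover two stacks and the rest cover one, then Σ nᵢ = N(1 − f) + 2Nf = N(1 + f). It follows that m = q(1 + f).

4. This matters when rows are fluorescent puncta, because stacks can remain paired after nocodazole and blur into one object. In endothelial cells f may be near one half, making m about 1.5 times q. One would then estimate nᵢ = max(1, round(Lᵢ/l)) from each punctum's length Lᵢ, with a single-stack length l near 0.6 μm, and divide by Σ nᵢ. Evidence on how often stacks pair is mixed, so anyone counting puncta should check a subset at higher resolution.

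5. Here, the rows come from tomograms in which each stack was traced and labeled separately. Two stacks lying side by side already occupy two rows. Every nᵢ is therefore 1 by direct observation.

6. Substituting gives f = 0, Σ nᵢ = N and m = q. The length column is not needed. Using it to assign counts could turn one long, clearly resolved stack into two and push the answer too low.

The student should proceed as she proposed. She adds the bud counts in each cell, divides by the number of stacks traced in that cell, and summarizes the twelve values with their mean and spread.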